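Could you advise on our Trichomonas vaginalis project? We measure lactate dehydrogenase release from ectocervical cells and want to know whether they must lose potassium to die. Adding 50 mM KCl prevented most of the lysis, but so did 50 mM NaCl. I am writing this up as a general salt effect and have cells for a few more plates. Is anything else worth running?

Hold that conclusion. NaCl can itself protect, and two salts near maximal protection look alike even when their potencies differ severalfold. Titrate KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM added, plus potassium sulfate at half those molarities. Subtract salt-matched spontaneous release, set killing without added salt to 100%, and fit each half-inhibitory cation concentration (IC50). Divide each control's IC50 by that of KCl. Ratios reliably above one, with both potassium salts similarly potent, support potassium selectivity, although the salts could be acting on either organism.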